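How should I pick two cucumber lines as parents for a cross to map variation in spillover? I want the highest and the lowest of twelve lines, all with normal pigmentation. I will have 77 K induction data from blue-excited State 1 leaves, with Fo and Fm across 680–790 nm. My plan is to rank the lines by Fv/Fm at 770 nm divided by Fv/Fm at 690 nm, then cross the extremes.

Inspect R = Fv/Fm over 730–780 nm first and try its minimum, expected near 750 nm. Further out, apparent spillover increases. Direct PSII emission could also distort your ranking, so calculate S = (R/R690 − γ)/(1 − γ), varying its share of Fm, γ, separately for each line. At 760 nm, 0–0.20 is a usable range.

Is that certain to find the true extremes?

No. The minimum is not proven to be the purest channel, and γ could exceed that range. It does show which rankings are fragile. Report the S ranges, and choose parents whose ranges do not overlap.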